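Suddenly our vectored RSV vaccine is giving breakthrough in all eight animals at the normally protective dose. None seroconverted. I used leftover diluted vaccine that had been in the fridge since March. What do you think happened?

The leftover vaccine almost certainly lost potency in the fridge. Diluted vectors lose infectivity and stick to the tube, especially in saline or PBS without stabilizers. With no seroconversion in any of the eight, they were effectively unvaccinated.

To confirm, run an infectivity or antigen expression assay on the leftover beside a freshly thawed aliquot from the same lot. Don't rely on qPCR, which also counts dead particles.

- If only the leftover is low, storage is your answer.
- If both are low, check the freezer history and assay control, then try another lot.
- If both are fine, check the dilution arithmetic and dosing records, and rerun the sera with a known positive.

If there's nothing left to test, go straight to the repeat with fresh material. Use new animals, since these have now seen RSV. Thaw a single-use aliquot on the day, dilute it in the recommended formulation buffer, keep it cold and dose within a few hours. Back-titrate what remains, and confirm seroconversion at three to four weeks before committing to challenge.

Record this run as a suspected dosing material failure, and check whether any other study used that tube. I wouldn't change the dose or construct because of it.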